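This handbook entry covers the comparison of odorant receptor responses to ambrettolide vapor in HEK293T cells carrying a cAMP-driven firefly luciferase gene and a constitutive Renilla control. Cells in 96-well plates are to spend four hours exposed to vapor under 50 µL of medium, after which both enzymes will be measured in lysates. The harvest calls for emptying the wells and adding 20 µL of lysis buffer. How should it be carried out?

1. Remove the medium as usual once the four hours are over. A thin layer weakens the signal when living cells are responding to vapor, as in a GloSensor recording. Here the response has already taken place under 50 µL, and the luciferase to be measured is inside the cells.
2. Keep the tip against the wall and use gentle suction. HEK293T cells lift easily, and any that are lost take their enzyme with them.
3. Add 20 µL of lysis buffer promptly to each well, including the unexposed controls. This small volume is appropriate because the cells have no further odorant to detect.
4. Shake for the time specified for the buffer, so that extraction is complete and even across the plate.
5. Add the detection reagents in order, reading firefly first and Renilla second. Divide the first reading by the second to allow for differences in transfection and cell number.
6. Divide each exposed well's ratio by the mean ratio of unexposed wells carrying the same receptor, and use these fold responses to compare the receptors.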